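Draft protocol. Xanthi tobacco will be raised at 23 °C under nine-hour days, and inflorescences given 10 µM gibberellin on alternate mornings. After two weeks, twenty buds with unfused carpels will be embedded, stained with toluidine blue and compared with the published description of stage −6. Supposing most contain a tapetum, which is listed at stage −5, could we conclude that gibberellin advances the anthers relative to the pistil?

Comments. This comparison treats features printed in successive rows of a table as though they could never coexist. But organs develop at their own pace, and a protracted condition in one can overlap several short steps in another. An apparent mismatch may then be entirely normal.

Here the protracted condition is the open pistil. Untreated Xanthi under this regime has an inner tapetum around day 3 after carpel initiation, whereas fusion comes after about day 5. Your supposed result could arise with no hormone effect, and you would be attributing the ordinary sequence to gibberellin.

Because unfused carpels do not fix the stage of the anthers, a claim of acceleration needs a continuous scale and your own controls.

1. Grow mock-treated plants alongside, and sample both groups from early carpel arching through fusion.
2. In every bud, record the inner tapetum, outer tapetum and fusion separately, checking in sections that the tips have really merged.
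3. Measure pistils in the sections. In controls, expect an inner tapetum by about 0.6 mm, and still no outer one at 0.9 mm.
4. Retain buds whose organs suggest different stages.
5. Plot each tapetal layer against pistil length, and claim a relative advance only if it appears at shorter lengths in treated plants.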